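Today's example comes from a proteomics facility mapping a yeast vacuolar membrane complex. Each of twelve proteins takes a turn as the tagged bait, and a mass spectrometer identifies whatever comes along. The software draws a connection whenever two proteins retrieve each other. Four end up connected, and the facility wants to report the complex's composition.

That software may be erasing real subunits, because members can retrieve each other in one direction only. Slice a native gel, measure each slice by mass spectrometry, and accept proteins that repeatedly peak with the intact complex and specifically co-purify either way. If one is missing, reduce the detergent before judging or retagging it, since it may have been stripped off. When confirming by blot, include untagged yeast, as anti-HA can mimic a complex. Findings differ between laboratories, so try these criteria on known members first.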